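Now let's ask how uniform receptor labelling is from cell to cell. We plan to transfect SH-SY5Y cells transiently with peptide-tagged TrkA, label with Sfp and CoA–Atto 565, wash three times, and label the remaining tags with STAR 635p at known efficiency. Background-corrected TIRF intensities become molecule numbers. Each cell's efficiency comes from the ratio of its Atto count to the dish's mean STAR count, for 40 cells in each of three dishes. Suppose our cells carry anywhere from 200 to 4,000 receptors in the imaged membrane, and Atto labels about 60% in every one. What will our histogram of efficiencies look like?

The denominator is the dish's mean STAR count, whereas the numerator belongs to one cell. Expression would cancel if both counts came from the same cell, and using the mean would be harmless if all cells expressed similar amounts. Ours differ twentyfold, so that whole spread passes into the ratio.

Suppose, for illustration, that the mean is 2,000 receptors. After correcting for STAR's known efficiency, we get a mean of 800 tags left unlabelled by Atto. A cell with 200 receptors has 120 Atto labels, giving an apparent efficiency of 120/(120 + 800), or 13%. A cell with 4,000 has 2,400, giving 75%. Both are really labelled at 60%.

Our histogram will therefore be broad, with a shape set by receptor expression, and we would wrongly conclude that labelling is uneven. Three dishes will simply reproduce the artefact. We should instead divide each cell's Atto count by the sum of its own Atto and corrected STAR counts. We will then see a single peak near 60%, broadened mainly by measurement noise in the dimmest cells.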